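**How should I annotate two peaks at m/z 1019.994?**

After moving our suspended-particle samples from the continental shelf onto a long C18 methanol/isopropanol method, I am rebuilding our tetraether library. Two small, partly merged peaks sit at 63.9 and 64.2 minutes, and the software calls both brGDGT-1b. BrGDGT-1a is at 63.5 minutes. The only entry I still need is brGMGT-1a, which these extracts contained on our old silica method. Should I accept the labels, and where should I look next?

**Best answer:** Hold off on those labels, because the two peaks may be your missing compound. One bridge and one ring each remove two hydrogens, so software cannot tell brGMGT-1a from brGDGT-1b by mass.

Experience with silica would send you about 20 minutes later, and analogy with isoprenoid GMGTs on C18 would send you a few minutes earlier. Neither is a good guide here. In reversed phase, look for a split brGMGT-1a signal within a minute after brGDGT-1a, just where yours is. That pattern has little verification across columns and gradients, so treat it as a lead.

Obtain MS/MS at each maximum, and at any other peak of that mass. BrGDGT-1b loses a full alkyl chain easily, whereas bridging largely prevents this. Then see whether the distribution agrees with your silica results for the same extract. Use roughly 3 ppm windows to keep overlapping isotope signals apart.

If both peaks pass, enter them together as brGMGT-1a. They are presumably isomers, but their order does not tell you which silica peaks they correspond to.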